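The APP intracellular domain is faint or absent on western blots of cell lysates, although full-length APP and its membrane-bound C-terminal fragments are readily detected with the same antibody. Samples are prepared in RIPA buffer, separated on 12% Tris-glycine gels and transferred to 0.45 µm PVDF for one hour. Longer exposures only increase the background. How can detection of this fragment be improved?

Change the gel and transfer first. The APP intracellular domain (AICD) is only about 6 kDa, so it runs near the dye front on 12% Tris-glycine and readily passes through 0.45 µm membrane. Use a 16.5% or 10 to 20% Tris-Tricine gel and 0.2 µm membrane, with a wet transfer in 20% methanol without SDS, starting at 100 V for 30 minutes in the cold. A 12% Bis-Tris gel in MES buffer is a reasonable alternative. I would use nitrocellulose and boil it in PBS for five minutes before blocking, which often improves AICD detection considerably. On the first run, add a second membrane behind the first, and shorten the transfer if signal appears there.

The next likely problem is degradation, because AICD is rapidly cleared, notably by the metalloprotease insulin-degrading enzyme. Lyse on ice with protease inhibitors plus 5 mM EDTA and 2 to 5 mM 1,10-phenanthroline, and process samples the same day. Alternatively, lyse directly in hot SDS buffer and sonicate, which also recovers nuclear AICD that may be lost in the RIPA pellet. Load 30 to 50 µg, and cut off the upper blot so that full-length APP does not dominate the exposure.

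A positive control will distinguish poor detection from low abundance. Incubate membranes from APP-expressing cells at 37°C for two hours with the same protease inhibitors (omit pepstatin, which inhibits γ-secretase), with and without 10 µM DAPT. Spin at 100,000 g and run the supernatants beside your lysates. Genuine AICD runs below C83 and is suppressed by DAPT.

If that control is clear but the lysates remain blank, the blot is working and there is simply too little AICD, which is common with endogenous APP. Immunoprecipitate from 0.5 to 1 mg of lysate with your C-terminal antibody, or overexpress C99. If your real aim is to measure γ-secretase activity, the membrane incubation itself is the better assay.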